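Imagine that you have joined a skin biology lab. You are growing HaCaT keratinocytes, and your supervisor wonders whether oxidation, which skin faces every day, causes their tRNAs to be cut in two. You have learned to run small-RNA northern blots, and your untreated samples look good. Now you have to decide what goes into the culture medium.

I would choose menadione, and to see why, you need to think about cutting and mending. The cutters are angiogenin and its relatives, normally held by an inhibitor called RNH1. The likely mender is the ligase RTCB, which oxidation shuts down. You get plenty of halves when the cutters are loose and the mender is stopped.

In U2OS cells, menadione does both jobs. Peroxide only stops the mender, so you see almost nothing and might dismiss oxidation. Arsenite, the popular choice, only turns the cutters loose. And here is what matters most: the antioxidant N-acetylcysteine, or NAC, wipes out the menadione response, yet arsenite carries on regardless. That doesn't exclude all redox chemistry, but it means arsenite bands cannot prove your case.

So first, borrow the U2OS recipe of 100 µM menadione for 2 hours, and collect RNA. Alongside, set up vehicle, 5 mM NAC, and menadione with NAC. Try a non-thiol antioxidant as well, because NAC can react with menadione itself.

Second, blot for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met. The antioxidants should prevent their rise.

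Third, look for pieces of precursor tRNA-Tyr. These pile up when RTCB cannot join exons, sometimes within 15 minutes.

Fourth, test release. Express angiogenin with a C-terminal His tag for 48 hours, apply the stress, immunoprecipitate the tag from cytoplasmic lysate, and blot for angiogenin and RNH1. A lower ratio of RNH1 to angiogenin means release, although proving that angiogenin does the cutting takes a knockdown or knockout.

Finally, adjust dose and time. The pattern comes from single doses in one line, and not every lab sees it, so check it in your keratinocytes. If you get only precursor pieces, suspect that the RNases are still bound. If you get only faint halves, suspect active RTCB. To separate the events, compare 500 µM arsenite, 1 mM peroxide and both together. The pair should beat either one.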